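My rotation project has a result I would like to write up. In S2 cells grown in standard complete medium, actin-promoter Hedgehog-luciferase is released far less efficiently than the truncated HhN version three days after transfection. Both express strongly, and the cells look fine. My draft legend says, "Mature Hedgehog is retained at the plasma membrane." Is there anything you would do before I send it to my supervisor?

Repeat it with added cholesterol. Fly cells make none, and serum can supply too little for overexpressed Hedgehog to cleave itself, so your "retained" protein may be precursor that never acquired an anchor. Give both constructs water-dispersible cholesterol at 1× (4 µL of 250× stock per mL). Because your promoter is constitutive, begin several days beforehand, resume straight after transfection and continue until harvest. Blot lysates and measure release beside unsupplemented wells. More cleavage and more full-length secretion, without more HhN secretion, would indicate that the medium exaggerated your gap.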